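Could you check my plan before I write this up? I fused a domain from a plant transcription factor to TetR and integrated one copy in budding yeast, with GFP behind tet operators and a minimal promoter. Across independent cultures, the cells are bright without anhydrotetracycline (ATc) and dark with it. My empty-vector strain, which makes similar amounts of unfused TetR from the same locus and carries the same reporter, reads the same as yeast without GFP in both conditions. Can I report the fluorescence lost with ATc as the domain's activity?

Yes, go ahead. That subtraction misleads when TetR drives the reporter by itself, as it can in *Plasmodium berghei*, because ATc takes the entire protein off the DNA and removes both contributions. Your matched empty-vector strain sits at autofluorescence, so there is no detectable TetR contribution to remove. Subtract treated from untreated mean fluorescence in each experiment, and report the average with its confidence interval. Since your treated cells are dark, this is effectively the excess over unfused TetR. Show the empty-vector readings in the same figure.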